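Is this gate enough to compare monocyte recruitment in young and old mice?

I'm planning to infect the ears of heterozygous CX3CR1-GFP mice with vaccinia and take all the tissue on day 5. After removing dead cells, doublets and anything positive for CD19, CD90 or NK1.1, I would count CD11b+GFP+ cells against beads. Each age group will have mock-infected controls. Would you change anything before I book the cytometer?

Your gate suits the question.

The time to worry in this model is when monocytes are identified by Csf1r-GFP, F4/80 or CD68. In vaccinia-infected ear skin, Ly6C+Ly6G+ cells can show all three signals on day 5, and preparations enriched for them look mostly mononuclear. Anyone relying on those features needs Ly6G and Ly6C staining to avoid counting two populations as one.

Your GFP reports CX3CR1, though, and you are harvesting on day 5. At that point the Ly6C+Ly6G- monocytes carry the CX3CR1 reporter signal and the Ly6G+ cells lack it. Selecting GFP+ events already leaves them out, so another antibody would be repeating a separation you have made.

The ordinary controls are all you need. Set the GFP boundary on an infected ear from a mouse without the reporter, because inflamed skin is autofluorescent. Process young and old ears together, and compare each with its own mock-infected baseline to allow for resident GFP+ cells. Book the cytometer and run the panel as you have it.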